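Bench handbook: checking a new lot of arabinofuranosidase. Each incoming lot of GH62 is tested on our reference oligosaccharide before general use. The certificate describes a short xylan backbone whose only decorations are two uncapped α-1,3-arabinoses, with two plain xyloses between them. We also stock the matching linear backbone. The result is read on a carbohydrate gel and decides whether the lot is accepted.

1. Use the reference as supplied. Active GH62 can fail when an adjacent xylose carries arabinose or glucuronic acid, which calls for GH51. These arabinoses have bare neighbours, so GH62 alone should suffice.
2. Digest overnight, including a tube with the previous lot. Reports on GH62 specificity are mixed, and this checks that the reference suits our enzyme.
3. Run the products beside untreated reference and linear backbone, because position alone does not reveal size.
4. Accept the lot if its product matches the backbone. If only the old lot works, suspect poor activity.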